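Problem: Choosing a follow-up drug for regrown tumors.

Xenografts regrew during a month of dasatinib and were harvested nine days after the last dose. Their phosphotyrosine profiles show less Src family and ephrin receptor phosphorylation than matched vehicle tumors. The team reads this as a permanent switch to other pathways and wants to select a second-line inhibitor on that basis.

Explanation: Weeks of dasatinib can leave its targets and their substrates underphosphorylated for one to three weeks, even in growing tumors with no shared RNA response. Day nine is therefore no guarantee of a recovered state, despite plasma clearance.

Remedy: Normalize to immunoprecipitation supernatant medians and compute log2(treated / mean vehicle) within each model. If Src substrates, DDR1 and ephrin receptors fall together, suspect lingering treatment effects. Their duration is poorly established, so obtain later harvests and tumor drug levels before basing a drug choice on a permanent switch.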